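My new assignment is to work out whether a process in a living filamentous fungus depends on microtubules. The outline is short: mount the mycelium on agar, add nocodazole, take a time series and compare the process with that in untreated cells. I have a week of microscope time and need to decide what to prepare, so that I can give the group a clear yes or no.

I should choose the dose by watching a tubulin reporter in the mount I'll really use. I'll compare roughly 30, 100, 175 and 350 µM, with DMSO matched in controls, looking at superficial and buried hyphae right away and again within 15 to 30 minutes. Afterward I'll score only cells whose bundles have become diffuse signal, and list how many failed.

Borrowing a standard dose could give me a false no. *Podospora anserina* on inverted agar blocks holds on to bundles at 175 µM and sheds nearly all of them rapidly at 350 µM. The evidence is only descriptive, experience differs across labs, and other fungi or mounts might need less.

Is this certain to give me a usable dose? No. The series will reveal leftover bundles, but it can't guarantee clean removal, and neither solubility nor toxicity at 350 µM is settled.

I'll take an ordinary dose if it suffices, and thin the mount or wait if clearing is uneven or slow. If only 350 µM works, I'll use it with precipitate and washout checks.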